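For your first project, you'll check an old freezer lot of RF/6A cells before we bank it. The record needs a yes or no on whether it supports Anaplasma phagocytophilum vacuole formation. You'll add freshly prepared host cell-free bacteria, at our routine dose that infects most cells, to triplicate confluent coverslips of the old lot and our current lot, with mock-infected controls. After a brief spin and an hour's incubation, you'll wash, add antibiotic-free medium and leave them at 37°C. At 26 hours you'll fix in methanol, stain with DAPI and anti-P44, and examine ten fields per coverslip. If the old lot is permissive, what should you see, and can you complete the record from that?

RF/6A cells are an established host for A. phagocytophilum. After entry, the bacteria multiply within membrane-bound vacuoles, forming morulae that are normally visible by about a day. A permissive lot should therefore show rounded cytoplasmic clusters of small DAPI-positive bacteria, coinciding with or outlined by P44 staining, in many cells. The current lot should look similar, and mock-infected cells should lack these structures.

Reading that picture as a yes assumes that the signal is Anaplasma, that it represents growth inside cells, and that 26 hours allows enough development. The middle step is the most vulnerable. Spinning could deposit bacterial clumps on cells that bind them but cannot support infection, and methanol fixation lets the antibody reach both surface and internal organisms. A nonpermissive lot could thus be P44-positive. However, the inoculum is host cell-free, unbound material is washed away, and the bacteria cannot multiply outside cells. Residual inoculum would appear mainly as scattered dots or occasional irregular clumps, which would not resemble rounded, often perinuclear inclusions repeated across thirty fields and matching those in the current lot.

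Mycoplasma or debris in an old stock could give extranuclear DAPI staining, but would not account for P44-positive inclusions absent from the mocks. A poor inoculum or failed stain would show up in the current lot. Timing could matter if the record required production of infectious progeny, but it asks only about vacuole formation, and at a dose that infects most cells, the sampling is ample for that.

The risk of a misleading call is low, so the experiment should go ahead as written and the record can be completed from it. Clear morulae in the old lot with clean mocks mean yes, while their absence alongside a well-infected current lot means no under the routine conditions.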